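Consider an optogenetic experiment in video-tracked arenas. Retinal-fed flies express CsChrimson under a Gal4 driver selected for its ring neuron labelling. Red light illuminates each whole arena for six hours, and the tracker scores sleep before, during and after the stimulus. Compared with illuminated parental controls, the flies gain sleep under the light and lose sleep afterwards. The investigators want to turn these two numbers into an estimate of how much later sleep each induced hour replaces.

First repeat the experiment with tsh-Gal80, which represses Gal4 in the ventral nerve cord, and measure each phase separately. The reason follows from how the numbers arise.

Red light reaches the thorax too, exciting any labelled cord neurons. Define each effect as the experimental change from baseline minus the control change, over matching clock hours. In a simple additive model, stimulation gives S = B + C, the brain and cord contributions. Recovery gives R = −kB + D, where k is the replacement fraction and D is a cord after-effect. The obvious estimate, −R/S, can thus be positive even when k is zero. Better tracking cannot separate these terms.

Gal80 removes C and D, provided identically acquired GFP images show an unlabelled cord and intact ring neuron labelling. Run both versions together, each with its parental controls, and test the Gal80 difference in S and in R.

If S holds while R vanishes, the loss requires tsh-expressing cells and should not be called replacement. If both persist, k is worth estimating, although homeostasis remains unproven. If both vanish, neither belongs to ring neurons alone. Support for this dissociation is slim and comes from heat activation, so these comparisons must establish it under light.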